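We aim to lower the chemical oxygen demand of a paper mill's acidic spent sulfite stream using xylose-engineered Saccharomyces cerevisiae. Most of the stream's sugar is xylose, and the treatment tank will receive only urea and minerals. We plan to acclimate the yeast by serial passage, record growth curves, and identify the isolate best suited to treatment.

Tolerant growth in this liquor does not establish xylose removal. Lines acclimated on urea and minerals can leave nearly all of it, presumably because poorly fed passages end before xylose use pays off.

We will therefore passage several lines with 10 g/L yeast extract, transferring only at an OD600 of approximately 20 or more. Only some such lines perform well without extract, so isolates from each will be compared for final density and lag in 80% liquor with tank nutrients. The finalist removing the most xylose from that liquor at tank pH will seed the treatment trial.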